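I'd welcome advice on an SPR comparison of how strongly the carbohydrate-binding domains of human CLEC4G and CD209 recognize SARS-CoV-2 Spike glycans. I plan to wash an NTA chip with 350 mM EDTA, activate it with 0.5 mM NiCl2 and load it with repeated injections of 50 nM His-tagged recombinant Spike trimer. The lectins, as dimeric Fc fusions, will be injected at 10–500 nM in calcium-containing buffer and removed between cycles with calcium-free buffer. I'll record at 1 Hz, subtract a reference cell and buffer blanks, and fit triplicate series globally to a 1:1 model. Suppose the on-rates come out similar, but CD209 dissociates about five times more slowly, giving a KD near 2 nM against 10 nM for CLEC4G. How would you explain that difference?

I start from what SPR senses, which is mass remaining near the surface. A dimer stays there until both of its domains let go together. Single C-type lectin domains generally bind glycans with micromolar to millimolar affinity and release within seconds or less, so nanomolar values point to bivalent binding and rebinding. With about 66 N-glycan sites per Spike trimer, a second attachment is easily within reach.

Would I see a fivefold difference if the domains had identical intrinsic affinities? I easily could. CD209 favours oligomannose and fucosylated glycans, whereas CLEC4G favours terminal GlcNAc, so they encounter different numbers and spacings of sites. Their linkers may differ in reach too. Neither reference subtraction nor a tidy 1:1 fit removes these effects.

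I would therefore read the result as longer retention of CD209–Fc on this surface, most likely reflecting more effective bridging and rebinding. The 2 and 10 nM values are apparent avidities, and they don't establish that the CD209 domain binds five times more tightly.

To compare the domains, I'd measure monomeric versions at equilibrium, extending well into the micromolar range. For the dimers, I'd try a bivalent-analyte model and lower Spike loading, remembering that sparse loading cannot prevent bridging within one trimer.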